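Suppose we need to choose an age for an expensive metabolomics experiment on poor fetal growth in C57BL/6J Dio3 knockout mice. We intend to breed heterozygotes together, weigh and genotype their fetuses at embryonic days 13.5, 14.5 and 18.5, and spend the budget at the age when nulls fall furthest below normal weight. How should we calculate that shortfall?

Begin with what contributes to a fetus's weight. At a given age, write

weight = B + C + G + L + e.

B is the mean for fetuses of wild-type parents. C is any shift shared by all fetuses of the intercross. G is the effect of the fetus's own genotype, set to zero for wild types. L and e represent litter and individual variation, each averaging zero.

Nulls average B + C + G, and their wild-type littermates average B + C. Subtracting leaves G. But the departure from normal that we need is C + G, and no number of intercross litters can separate C from B.

In this line, the missing term dominates at days 13.5–14.5. The three genotypes weigh about the same, yet all are lighter than fetuses of wild-type parents. Some wild-type littermates even have palate or heart defects. Subtracting littermates would suggest no shortfall at the very ages when there is one.

We therefore need a group that measures B alone.

1. For every collection age, run wild-type × wild-type matings concurrently with the intercrosses. Time both tightly and match breeders for colony, age and parity, since a mismatch would be counted as part of C.
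2. Calculate means within each litter, then average across litters, for nulls (N), heterozygotes (H), wild-type littermates (W) and offspring of wild-type parents (P).
3. Estimate G as N − W, C as W − P, and the total as N − P. Treat H likewise. Never merge W and P, because that pulls the baseline toward the affected fetuses.
4. Calculate the percentage shortfall, 100 × (P − N)/P, separately at each age. Expect the sign to reverse by day 18.5, when intercross fetuses are heavier, though nulls only slightly.

The cause of C is unsettled, but this calculation doesn't require it. Report both baselines, and book the metabolomics for whichever earlier age shows the larger shortfall against P.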